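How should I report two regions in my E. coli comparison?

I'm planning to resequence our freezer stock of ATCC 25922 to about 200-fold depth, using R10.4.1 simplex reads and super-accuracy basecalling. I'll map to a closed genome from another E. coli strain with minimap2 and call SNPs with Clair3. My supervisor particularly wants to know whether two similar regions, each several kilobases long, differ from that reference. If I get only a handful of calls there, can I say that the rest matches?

A read from a repeat can be tied to one copy when it extends well into the unique sequence beside that copy. Those are the reads you need for claiming a match, and a total depth of 200 doesn't tell you how many you have.

Don't infer a match from the gaps between calls. ATCC 25922 has a pair of long, variant-dense repeats where Clair3 and most other callers miss dozens of real SNPs with exactly your kind of data. The missed positions contain mixed bases, probably from reads assigned to the wrong copy. Some neighbouring SNPs still come through, which makes the output look believable. Medaka recovers the missing ones, so include it from the start.

1. Find the copies and their boundaries. Run `nucmer --maxmatch --nosimplify -p self ref.fa ref.fa`, followed by `show-coords -rTH -I 60 self.delta`. Drop the rows in which a region matches itself.

2. Call variants from your reads with Medaka, using the model for your basecaller. You can keep Clair3's results for single-copy sequence.

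3. In your existing alignment, count bases at every position in both copies, for example with `samtools mpileup`. Do the same for nearby single-copy sequence to learn the background, and note sites that are more mixed than that.

4. Keep primary alignments with `samtools view -b -F 0x904`, then select those whose coordinates reach well into a unique flank. Count the bases again and compare them with the Medaka calls. Pay attention to the middle of each copy, where anchored coverage may thin out.

5. Decide separately for each copy. If ample anchored reads cover its full length and match the reference as uniformly as your single-copy background, report it as identical. If it differs, report the recovered SNPs. If its sequence is still unclear, list it as unresolved and assemble across the copy and both flanks.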